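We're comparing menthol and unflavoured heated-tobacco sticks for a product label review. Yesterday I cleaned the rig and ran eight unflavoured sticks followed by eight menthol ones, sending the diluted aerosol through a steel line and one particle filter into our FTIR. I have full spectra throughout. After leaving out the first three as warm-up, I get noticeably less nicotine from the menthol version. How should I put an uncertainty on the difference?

Every menthol stick was measured through the residue of at least eight earlier sticks. That residue can soak up nicotine and let it out gradually, so your apparent flavour effect could come from run order. The three sticks you dropped are probably your best measurements.

Extract acetaldehyde traces from your spectra. Plot each stick's nicotine yield, and how long its nicotine peak trails acetaldehyde, against position in the sequence. A lengthening delay with declining yield points to the sampling path.

Then repeat the comparison, giving each product separate short runs in alternating order, always with a washed line and unused filter. Try three sticks per run, counting the first, and use fewer if delay or decline appears sooner. Integrate whole peaks, including their tails. Average within runs, and calculate the difference and its confidence interval from those run means.

There is little evidence on how this behaviour varies between products, so establish the stopping point for each flavour. Air-only puffs will reveal carryover, and pads analysed by chromatography will check recovery. A stable cigarette control cannot settle the question.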